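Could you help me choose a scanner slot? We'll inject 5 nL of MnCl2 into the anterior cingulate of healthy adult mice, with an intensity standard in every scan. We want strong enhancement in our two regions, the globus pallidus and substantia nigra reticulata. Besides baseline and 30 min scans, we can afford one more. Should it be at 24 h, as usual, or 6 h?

Most people would worry about scanner drift overnight, but your intensity standard lets you correct for that.

A lone late reading after a brief input does resemble designs that miss a passing response. For that to happen, though, the signal must be falling before you measure it. The locus coeruleus behaves that way after cingulate injection: despite its distance, it enhances by 6 h and declines by 24 h, probably because clearance wins as the source empties.

Your two regions settle the choice. Under these conditions both continue gaining between 6 and 24 h, possibly through synaptic relays, even though they are nearer the injection. Take the usual 24 h slot. Align and normalize the images, place bilateral regions about 0.3 mm wide, and report the percentage increase over 30 min.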